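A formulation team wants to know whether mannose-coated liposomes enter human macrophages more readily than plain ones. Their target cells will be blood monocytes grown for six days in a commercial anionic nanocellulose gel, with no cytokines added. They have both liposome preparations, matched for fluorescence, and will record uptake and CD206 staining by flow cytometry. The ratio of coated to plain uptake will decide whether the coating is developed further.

A hasty ratio could blame the coating for a shortage of receptor-bearing cells. Suppose a fraction f carries CD206, every cell takes up a background amount b, and positive cells take up an extra amount s of coated liposomes. Mean coated uptake is b + fs, giving a ratio of 1 + fs/b. Halving f therefore halves the apparent advantage.

Without cytokines, f depends strongly on the fibrils' anionic group. Commercial anionic gel is typically carboxylated and yields roughly half the positive fraction that phosphorylated gel does. Sulfate does worse still, and matching stiffness does not close the gap.

The team should therefore use autoclaved 0.5% phosphorylated gel and barely dilute it. They should combine 19 parts gel with one part 10× PBS, then 20 parts of this with one part concentrated cells, and culture it under medium for six days.

Support for this choice comes from few donors, so they should measure f for each, alongside unstimulated and M-CSF/IL-4 controls. Finally, staining does not prove receptor-mediated entry, which requires a competition control such as excess mannan.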